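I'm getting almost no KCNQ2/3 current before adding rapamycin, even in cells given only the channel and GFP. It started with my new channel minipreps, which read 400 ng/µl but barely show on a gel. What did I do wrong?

You're probably transfecting far less plasmid than you think. Absorbance counts RNA and free nucleotides too, whereas 1 µl of a true 400 ng/µl prep should give a bright band.

Linearize 1 µl of each prep and run it beside uncut DNA, a quantitative ladder and a trusted plasmid. If the controls are faint too, repeat the gel. Otherwise, consider these causes:

- RNA carryover is likeliest, especially with a low smear or an A260/A280 of 2.0 or more. Add fresh RNase A to the resuspension buffer at 100 µg/ml and keep it refrigerated.
- Genomic DNA appears in or near the well. Mix by gentle inversion and lyse for under five minutes.
- Nuclease damage gives a smear that worsens in digestion buffer. Include the optional wash or use an endA-negative strain such as DH5α.

I'd remake both preps from fresh colonies with fresh antibiotic, confirm them by diagnostic digest, and quantify with a DNA-specific dye assay such as Qubit. Move to a midiprep if yields stay low.

Then transfect about 0.5 µg of each subunit per 35 mm dish, alongside the old preps if any remain. Both must be good, because either subunit alone gives little current. If clean DNA still fails, get both plasmids fully sequenced.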